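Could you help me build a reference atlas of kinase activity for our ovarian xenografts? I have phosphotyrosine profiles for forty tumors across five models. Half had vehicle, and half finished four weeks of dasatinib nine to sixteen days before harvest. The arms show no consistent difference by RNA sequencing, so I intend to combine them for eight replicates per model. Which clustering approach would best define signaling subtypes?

Separate the arms before clustering. Long dasatinib courses can suppress Src family, substrate and other target phosphosites for one to three weeks after withdrawal, without a common transcriptional change. Pooling could therefore distort your subtypes.

Build the atlas by hierarchical clustering of log-transformed, site-centered vehicle profiles. Then divide each treated tumor's intensities by its own model's vehicle means, take log2, and look for concerted drops in Src kinases, CDCP1 and ephrin receptors. Report those separately as post-treatment profiles. Persistence is not established in ovarian models, so this comparison is your check.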